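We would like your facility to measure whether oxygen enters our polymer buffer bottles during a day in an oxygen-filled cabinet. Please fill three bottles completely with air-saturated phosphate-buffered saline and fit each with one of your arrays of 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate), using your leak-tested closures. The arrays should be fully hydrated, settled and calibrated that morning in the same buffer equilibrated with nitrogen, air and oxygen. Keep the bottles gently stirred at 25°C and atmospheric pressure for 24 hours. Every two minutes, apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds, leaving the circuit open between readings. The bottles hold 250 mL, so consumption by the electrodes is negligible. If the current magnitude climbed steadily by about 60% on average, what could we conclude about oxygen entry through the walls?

Air-saturated buffer holds about 0.25 mM oxygen, so a true 60% rise would require roughly 40 micromoles, or about a millilitre of gas, to enter each bottle. That is conceivable for a thin, permeable wall. Leak-tested closures and complete filling make leaks and trapped gas unlikely sources, while constant temperature and prior hydration remove two common causes of drift. The thick coating also makes the current insensitive to small changes in stirring.

Current, however, depends on the electrons transferred per oxygen molecule as well as on concentration. At −0.5 V on platinum, some oxygen can be reduced by two electrons to hydrogen peroxide instead of by four to water. Under 600 µm of hydrogel, that peroxide cannot be swept away. Diffusion across the layer takes many minutes or longer, whereas the rest between pulses is only 100 seconds. Peroxide left from earlier pulses can thus be reduced during later ones, or decompose on the platinum and return oxygen locally. Negligible consumption from 250 mL says nothing about this small region.

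Over 720 pulses, retained products and repeated polarization may also change the platinum surface and how completely it reduces oxygen. The span from two electrons to four is a factor of two, so a 60% climb is within the possible range with no oxygen entering at all. Peroxide accumulation alone might be expected to level off well before 24 hours, but surface changes need not. A short morning calibration would miss such slow drift, and all three arrays would share it, so their agreement would not establish entry.

The climb would therefore be compatible with permeation, but would neither prove it nor measure it, and the size of any artefact cannot be predicted confidently. The run should include matching arrays in sealed glass bottles of the same buffer, with the same closures, cabinet and pulse schedule. A flat trace in glass would make the polymer result convincing. Otherwise, only the rise beyond that seen in glass should be attributed to entry through the walls.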